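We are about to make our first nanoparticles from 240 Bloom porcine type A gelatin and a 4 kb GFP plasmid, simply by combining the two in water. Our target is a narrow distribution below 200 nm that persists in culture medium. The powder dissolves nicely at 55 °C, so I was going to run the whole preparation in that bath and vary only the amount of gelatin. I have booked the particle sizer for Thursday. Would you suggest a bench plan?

Set up a second bath at 37 °C and bring both ingredients to that temperature before they meet. Staying at 55 °C is likely to leave you with particles at least twice as wide and far more variable. Room temperature also beats hot mixing, and the further benefit of 37 °C is less certain.

1. Prepare plasmid at 100 µg/mL in purified water, around pH 6. You do not need salt.
2. Dissolve gelatin in the same water at 55 °C. Make solutions from 2 to 10 mg/mL in 1 mg/mL steps. Since gelatin concentration equals mass ratio times DNA concentration, these span 20:1 to 100:1.
3. Move everything to the second bath, and confirm 37 °C with a thermometer in a spare gelatin tube.
4. Add DNA to gelatin, volume for volume, and vortex each tube at maximum for 60 seconds.
5. Read size, polydispersity index and zeta potential. Keep a formulation just positive or just negative of neutral, ideally 150–200 nm with an index of about 0.2. An aggregating neutral mixture can lie between two excellent ones, so use only ratios you have tested.
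6. Now return the chosen particles to the hot bath. Alternate 30 minutes at 55 °C with 5 minutes in ice water, four times in all. This is believed to set the complexes as a gel, with no reagent that could attach covalently to your DNA.
7. Incubate treated and untreated portions in medium at 37 °C for four hours. Divide the final nanoparticle tracking count by the initial count to see whether retention improves.

Your materials resemble those behind this recipe, but its temperature advice is supported only at 100:1 and its stabilization step only at 30:1. Reserve a few tubes on Thursday to compare mixing at 23, 37 and 55 °C at your preferred ratio.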